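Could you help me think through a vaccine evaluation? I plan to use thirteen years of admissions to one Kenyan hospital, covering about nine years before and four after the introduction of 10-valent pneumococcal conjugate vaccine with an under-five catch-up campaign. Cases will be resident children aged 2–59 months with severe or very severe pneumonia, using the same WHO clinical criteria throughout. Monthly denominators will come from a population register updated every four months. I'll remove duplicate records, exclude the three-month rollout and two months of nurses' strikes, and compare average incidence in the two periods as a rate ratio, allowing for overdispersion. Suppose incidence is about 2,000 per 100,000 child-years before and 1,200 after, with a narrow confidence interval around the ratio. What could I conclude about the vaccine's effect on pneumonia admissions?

What does this readout actually count? It counts children who fall ill, reach this hospital, are admitted and show signs such as chest indrawing. Pneumococcus causes only some of those episodes. Viral infections produce the same signs, as can severe malaria with respiratory distress. Fixed criteria keep the label consistent, but the count still responds to malaria control, nutrition, HIV prevention and treatment at other facilities.

So what would I see if the vaccine did nothing? If those influences were steadily reducing admissions, the later average would still be lower. The midpoints of the two periods are about six and a half years apart, so a decline of roughly 7.5% a year would produce the entire ratio of 0.60. Even 3% a year would give about 0.82, and 5% about 0.72. I can't tell the actual slope from two averages, but drift of several percent a year is very plausible in Kenya over thirteen years, and it would substantially change the estimate. Good denominators and excluding strikes don't remove it, and the narrow interval only says that the difference was measured precisely.

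Could I tell drift from vaccination? The catch-up campaign helps, because it should produce a fairly prompt drop below the earlier trajectory, whereas drift alone would carry on smoothly through the rollout.

I would conclude that admission incidence was 40% lower afterwards, but I couldn't call that the vaccine's effect. A real but smaller benefit is likeliest. To estimate it, I would fit an interrupted time series to the monthly counts, with a population offset, the underlying trend, calendar month and a step at introduction, allowing for overdispersion and autocorrelation. I would also check for a similar step in a condition the vaccine shouldn't affect. If the prior decline were 3–5% a year, the vaccine-associated reduction would be roughly 15–25%.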